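What becomes of a real example that doesn't look the way a screen expects? Vaccine developers who fuse antigens to self-assembling peptides often demand detectable particles before testing in animals. Yet a fusion that appears unassembled can greatly improve antibody responses, possibly by assembling weakly in tissue. The size requirement would throw it away untested.

Geneticists seeking inherited DNA gains and losses on microarrays may likewise demand a high score. Because the score rises with the number of probes covered, short real variants are rejected while long artifacts survive. In each case, the errors fall on one class of true positives, which nobody then examines.

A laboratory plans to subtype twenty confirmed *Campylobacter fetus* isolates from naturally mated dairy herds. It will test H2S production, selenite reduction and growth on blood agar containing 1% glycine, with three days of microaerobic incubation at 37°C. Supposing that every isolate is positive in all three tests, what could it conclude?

Here too, one pass-or-fail requirement controls admission to a category, so members lacking the expected trait will be counted elsewhere. To be recognised as subsp. *venerealis*, an isolate must be inhibited by glycine. Tolerant strains correspond to the unassembled fusion and the short variant, and would be called subsp. *fetus*. The other tests cannot rescue *venerealis* biovar intermedius, which is positive in both. Notifiable genital campylobacteriosis could thus go unreported.

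The analogies cannot locate the proper boundary. It is a particular fact that *venerealis* can tolerate up to 1.1% glycine, so these results would support only "*C. fetus*, subspecies undetermined; *venerealis* not excluded". Retest in duplicate at, for example, 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Evidence for the cutoff is limited, so verify it with genetically typed *fetus*, *venerealis* and intermedius controls. Refer isolates that stop at or below 1.1% for genetic confirmation as intermedius, and reserve presumptive *fetus* for those growing above it.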